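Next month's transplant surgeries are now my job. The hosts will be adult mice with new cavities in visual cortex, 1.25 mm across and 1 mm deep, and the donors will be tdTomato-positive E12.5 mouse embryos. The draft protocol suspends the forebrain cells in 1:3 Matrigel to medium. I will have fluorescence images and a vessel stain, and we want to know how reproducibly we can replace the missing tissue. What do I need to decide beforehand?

The ratio is the main decision. I would naturally keep 1:3, or go to 1:2 to hold the cells more firmly, but both often leave spaces between graft and host. One part Matrigel to four parts medium gives steadier sizes, and its grafts are larger than those at 1:3 or 1:5. I will start there.

For 50 µL of carrier, I need 10 µL of Matrigel and 40 µL of medium, kept cold, with VEGF and methylprednisolone included. I will use enough of it to bring the cells to about 500,000 per µL. Once the cavity stops bleeding, I will put in 1.23 µL, follow with about 0.5 µL as the tissue takes up fluid, and wait 10–30 minutes before sealing. Those figures are serviceable, without being shown to be the best.

I should judge the set in the cavity itself, with the cells in it. If a low-protein lot remains liquid there despite warmth, time and a bloodless field, more Matrigel is the right response.

Since findings differ from lab to lab, I want my own comparison. Several mice will get 1:4 and several 1:3, with one lot and identical density, volume and handling. At two weeks, someone will code the slides before I score area, gaps and spread in size. That can tell me which fills better, though it will leave the cause open. Gaps in both groups would send me back to bleeding, top-off and delivery temperature.

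I will also measure vessel density against the other hemisphere. Even at four weeks, I should expect only about half of normal at 1:4, and 1:3 is low too. If vessels become our priority, 1:5 is worth adding, although it is not proven better.

I am changing the draft to 1:4, and will change it back only if 1:3 does at least as well.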